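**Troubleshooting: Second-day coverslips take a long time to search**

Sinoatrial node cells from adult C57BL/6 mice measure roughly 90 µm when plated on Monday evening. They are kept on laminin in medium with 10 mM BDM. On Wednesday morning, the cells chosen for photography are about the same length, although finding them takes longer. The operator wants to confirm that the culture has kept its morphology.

**Likely cause:** BDM stops contraction, yet by 40 hours cells shorten and ball up just as in drug-free medium. You are photographing the few exceptions.

**Remedy:** Use 20 µM (S)-nitro-blebbistatin from plating onward to retain length and spindle proportion. Standard blebbistatin near 6.5 µM retains length, with slightly fewer spindles.

**Confirmation:** Experience varies between labs, so divide your next isolations among these drugs and drug-free medium. At 0 and 40 hours, sample random wide fields, trace cell midlines and calculate the percentage elongated, counting every rounded cell in the total.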